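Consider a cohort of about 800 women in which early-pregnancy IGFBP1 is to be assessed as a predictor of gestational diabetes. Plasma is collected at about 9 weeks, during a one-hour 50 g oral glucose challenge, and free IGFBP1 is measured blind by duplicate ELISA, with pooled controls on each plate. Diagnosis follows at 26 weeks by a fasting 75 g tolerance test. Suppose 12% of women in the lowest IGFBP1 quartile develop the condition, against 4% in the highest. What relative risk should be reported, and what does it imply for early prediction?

Each quartile contains about 200 women, so there are about 24 cases in the lowest and 8 in the highest. The risk ratio is 12% divided by 4%.

Insulin suppresses hepatic IGFBP1 production, so could the glucose drink distort this comparison? Protein already circulating takes time to clear, and the fall within the first hour should be modest beside the severalfold differences between women. Everyone also receives the same challenge, and a shared downward shift leaves quartile ranks largely intact. Any individual variation in suppression is simply part of the predictor as measured, so no correction is needed.

The absolute difference is 8 percentage points, and 88% of women in the lowest quartile remain unaffected, which limits the marker's value as a stand-alone test. Report a relative risk of 3.0 for the lowest against the highest quartile, with an approximate 95% confidence interval of 1.4 to 6.5. Low IGFBP1 at the nine-week challenge identifies women at about three times the risk, some 17 weeks before diagnosis.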